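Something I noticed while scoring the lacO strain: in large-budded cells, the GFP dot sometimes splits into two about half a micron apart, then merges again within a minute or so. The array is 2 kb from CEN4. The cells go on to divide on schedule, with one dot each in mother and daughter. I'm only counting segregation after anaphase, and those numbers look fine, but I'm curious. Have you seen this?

What you describe is almost certainly centromere breathing, a normal and well-documented behaviour in budding yeast. Once sister kinetochores attach to opposite spindle poles, microtubules pull the sister centromeres apart while cohesin holds the arms together. The surrounding chromatin stretches and recoils, so the two copies of your array separate and then come back too close to resolve.

An array 2 kb from CEN4 sits well within the region that does this, which extends roughly 10 kb to either side. Splits of about half a micron that close within a minute or so are typical, and large-budded cells before anaphase are just where you'd expect them. You only catch it sometimes because the separation is transient and pairs lying along the optical axis look like one dot.

Nothing is wrong, and with division on schedule and one dot each in mother and daughter, your scoring can carry on as it is. Just avoid calling anaphase from two dots alone. In anaphase they keep moving apart, to several microns, and don't rejoin.

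If you ever want to score cohesion before anaphase, use an array well out on the arm, because breathing would look like premature separation with this one.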